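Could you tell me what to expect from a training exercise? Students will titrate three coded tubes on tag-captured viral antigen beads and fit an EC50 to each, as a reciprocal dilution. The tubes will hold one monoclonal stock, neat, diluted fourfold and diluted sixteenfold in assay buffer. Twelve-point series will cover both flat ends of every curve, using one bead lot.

Comparing separately fitted midpoints can be risky, since a midpoint carries no information about height. With donor plasmas, bead plateaus can differ by orders of magnitude for unknown reasons, and EC50 then ranks antibody levels poorly where signal or curve area does well.

That failure requires samples with different plateaus. Your tubes contain the same antibody in the same buffer, so each series is just the same curve entered at a different point.

Expect a common plateau, with EC50s in the ratio 16:4:1, highest for the neat tube, within pipetting error. Have the students fit and report them as planned.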